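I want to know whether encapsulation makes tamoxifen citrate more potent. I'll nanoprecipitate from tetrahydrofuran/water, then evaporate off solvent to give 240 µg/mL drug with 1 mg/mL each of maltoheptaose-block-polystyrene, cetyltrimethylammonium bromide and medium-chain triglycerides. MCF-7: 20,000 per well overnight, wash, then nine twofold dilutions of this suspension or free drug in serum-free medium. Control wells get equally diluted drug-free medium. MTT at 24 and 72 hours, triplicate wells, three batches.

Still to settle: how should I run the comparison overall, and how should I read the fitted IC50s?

Your suspension brings three other ingredients to the cells, and medium-only controls account for none of them. The polymer and triglycerides are fairly inert and unlikely to kill much at the tens of µg/mL present around tamoxifen's active range. Residual tetrahydrofuran should also be minor after thorough evaporation and dilution.

Cetyltrimethylammonium bromide (CTAB), however, is a cationic detergent that damages membranes and mitochondria, and evaporation removes none of it. Your stock contains about 2.7 mM CTAB against 0.43 mM tamoxifen citrate, a sixfold excess that persists through every dilution. Free tamoxifen typically reduces MTT signal at roughly 5–20 µM, where your suspension would also supply about 30–130 µM CTAB. CTAB is toxic at a few micromolar, and even a 512-fold dilution leaves about 5 µM. The particles would have to hold back well over 90% of it to make it negligible. That is unlikely with reversible adsorption and no serum protein to bind it, and cationic particles can themselves damage membranes.

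A smaller concern is that 72 hours without serum stresses MCF-7 cells and sensitises them to both agents, so that time point may have little signal left to fit.

As planned, the suspension will probably look much more potent, perhaps killing most cells throughout the series, mainly because of CTAB. Its fitted IC50 would describe the toxicity of the whole mixture. I would replace or omit the CTAB, or remove the excess and remeasure drug content and particle size. Then compare free drug, loaded particles, identically processed empty particles, and empty particles plus free drug at matched dilutions. If CTAB stays, include it alone and extend the series until viability reaches a full plateau. Credit encapsulation only if loaded particles outperform the empty-particle-plus-drug mixture at concentrations where empty particles leave cells healthy. If the loaded and empty curves overlap, the IC50 tells you nothing about tamoxifen's potency.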